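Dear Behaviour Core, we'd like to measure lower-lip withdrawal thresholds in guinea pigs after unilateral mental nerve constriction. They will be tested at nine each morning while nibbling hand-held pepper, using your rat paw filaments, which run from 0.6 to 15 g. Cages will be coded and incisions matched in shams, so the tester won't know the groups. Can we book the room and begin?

Dear colleague, observer bias would be the usual objection, but your coding and matched incisions cover it.

I'm more concerned that a stimulus customary elsewhere will decide whether this site responds. Anything needing a stronger push then registers as nothing. Biochemists meet this with hydrogen-consuming enzymes: a major complex can be invisible on a gel stained under dilute hydrogen and prominent under the pure gas, probably because different forms need different amounts.

Your 15 g filament could be the dilute gas, leaving injured and sham animals tied at the limit. For guinea pigs that is only a suspicion, but rats trained to rear and eat from the fingers have chin thresholds averaging about 16–32 g, and need filaments up to 40 g.

Before booking surgery, add 26, 33 and 40 g, subject to veterinary approval, and take three baselines during feeding. These should fall inside the range, with room above. Afterwards, judge each side against its baseline and shams, because in rats the uninjured side's threshold can climb, making an unchanged injured side look hypersensitive.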